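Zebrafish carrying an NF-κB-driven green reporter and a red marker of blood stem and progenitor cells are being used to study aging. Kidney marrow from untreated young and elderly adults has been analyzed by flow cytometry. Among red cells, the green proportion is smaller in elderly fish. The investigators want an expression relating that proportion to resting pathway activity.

Let red cells become detectably green at rate a, fade at rate d, and, when activated, leave the red population at excess rate e. For a small green fraction f, balancing gain and loss gives a ≈ f(d + e), so f ≈ a/(d + e).

Weak signaling adds nothing to a, while differentiation increases e. Thus f can fall as activity rises. This is only a possibility in fish, so check it. Judge activity from endogenous NF-κB target transcripts in freshly sorted cells. Interpret f only after testing reporter induction and tracing green versus nongreen cells at both ages.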